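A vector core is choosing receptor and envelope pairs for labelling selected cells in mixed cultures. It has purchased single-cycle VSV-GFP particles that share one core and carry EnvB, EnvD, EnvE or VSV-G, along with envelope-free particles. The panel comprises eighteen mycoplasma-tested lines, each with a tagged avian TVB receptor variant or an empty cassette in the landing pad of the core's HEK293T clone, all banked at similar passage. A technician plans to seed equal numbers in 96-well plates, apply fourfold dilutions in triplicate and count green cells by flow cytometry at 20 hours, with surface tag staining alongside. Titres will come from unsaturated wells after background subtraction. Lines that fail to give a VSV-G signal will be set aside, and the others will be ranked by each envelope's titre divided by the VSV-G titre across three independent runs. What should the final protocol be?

Dividing by the VSV-G titre is reasonable only if that titre reflects general permissiveness and is not itself altered by the receptor under test. Here all eighteen lines derive from one HEK293T clone with one landing pad, and VSV-G enters through receptors unrelated to TVB. The particles also share a core, so events after entry should be comparable. Every healthy line ought to give a strong signal, and setting aside one that does not is unlikely to discard a useful receptor.

Saturation could flatten the ranking, because at high doses several particles enter one cell and count as a single event. Fourfold dilutions with titres taken from unsaturated wells deal with that. Differences in receptor abundance could make a well-expressed variant look better, but surface staining will reveal this, and expression is part of practical labelling performance anyway. Stock strength will affect comparisons between envelopes, although it cancels when lines are compared for the same envelope.

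Time is unlikely to distort the counts much. VSV expresses GFP within hours, and single-cycle particles cannot spread, so 20 hours should capture primary infections. Toxicity from the core is shared with the VSV-G reference. TVB belongs to the death receptor family, which makes envelope-triggered cell loss conceivable, but the low particle doses in the wells used for titres and the short incubation make it a modest risk.

Unwanted labelling matters most for mixed cultures, and the design already measures it. Envelope-free particles indicate background from residual VSV-G or nonspecific uptake, the empty cassette shows entry without TVB, and the full panel exposes cross-reactivity between pairs.

The technician's protocol should be adopted as written, with the core choosing pairs that rank high across the three runs and stay near background on the lines meant to remain unlabelled.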